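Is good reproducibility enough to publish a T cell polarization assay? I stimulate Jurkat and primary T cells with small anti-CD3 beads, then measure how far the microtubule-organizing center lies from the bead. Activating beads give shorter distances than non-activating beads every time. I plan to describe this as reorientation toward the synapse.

No, because engulfment could give the same reproducible result. Jurkat cells can readily internalize activating beads, placing them near the organizing center without a surface synapse, while control beads may enter less often.

Assay the Jurkat cells on flat stimulatory glass, scoring organizing centers that lie centrally at the contact in z-stacks. Primary cells can swallow beads too, so locate their beads in three dimensions with a cortical actin stain and score only external ones. Uptake rates are poorly documented, so report yours, and move these cells to glass too if uptake is common.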